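# Library-size scaling can leave false gene-gene correlations and hide real ones

In bulk RNA-seq of human tumours, many genes' counts are not proportional to library size, a sample's total read count. Some rise faster, some stay flat and some fall. One scale factor per sample, as in FPKM or upper-quartile normalization, adequately corrects only the proportional genes. It undercorrects those that rise faster and gives flat genes a negative trend they never had. Non-proportional counts occur even on a single sequencing plate, and gene-level dependence can remain when the first two principal components look clean.

In cohorts pooled across processing periods with very different library sizes, scaled data show strong gene-gene correlations that are absent on microarrays, and miss others that are present. Scaling and inspecting a PCA plot therefore does not make co-expression trustworthy. The likely reason is that leftover library-size trends push a correlation up when two genes share a direction and down when they oppose, although library size may be standing in for other batch differences.

To check normalized data, compute each gene's Spearman correlation with raw library size, and compare the spread with that from repeatedly shuffling library sizes among samples. A spread wider than nearly all shuffles shows dependence on library size or something that tracks it. Passing does not clear the data, because misleading correlations also track flow cell chemistry and tumour purity.

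For multi-batch tumour cohorts, use RUV-III with pseudo-replicates, which estimates library-size and batch variation together and subtracts it gene by gene. It beats FPKM and upper-quartile scaling, reducing library-size dependence and improving agreement with microarrays. It needs log expression values, preferably from raw counts, roughly homogeneous biological groups that span batches, and control genes that reflect unwanted variation but little biology.

Average each group's samples within each plate that holds at least two or three, and treat those averages as replicates across plates. Where a plate holds at least 12 samples of a group, a workable addition is to pair the average of the three largest libraries with that of the three smallest. If purity variation is unwanted, likewise pair each group's three purest and three least pure samples cohort-wide. Choose the number of factors to remove so that dependence falls while known biology survives. Rough subtype labels suffice as groups, although mostly wrong ones can blur biological signal.

Neither the size of correlation errors nor the benefit of correction is established for single-batch studies, small experiments or other systems, so run the check there before trusting scaled data. For tumour cohorts pooled across plates or years, correct with RUV-III by default before interpreting gene-gene correlations.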